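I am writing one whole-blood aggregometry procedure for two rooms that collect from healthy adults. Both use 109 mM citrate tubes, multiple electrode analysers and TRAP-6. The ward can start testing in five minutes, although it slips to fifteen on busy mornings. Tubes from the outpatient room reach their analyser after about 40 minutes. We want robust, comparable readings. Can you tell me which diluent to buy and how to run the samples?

Fix a common draw-to-test interval before buying anything. I would start all tests at 45 minutes, within the preferred 30–120 minute window, using 154 mM NaCl with 3 mM CaCl₂.

Simply giving both rooms that solution would leave the ward reading low. Calcium is helpful after resting, but costs you roughly 30% of the rested TRAP signal at five minutes. Calcium-free saline loses essentially nothing then and appears to win. If the ward must test at five minutes, give it plain 154 mM NaCl and separately validated cutoffs. Avoid drifting to fifteen minutes, since the point where the ranking flips is unknown.

For each run, warm 300 µL of diluent, add 300 µL of blood, and allow three minutes at 37 °C. Start with 20 µL of 1 mM TRAP-6 and collect the six-minute area, noting the actual delay.

The underlying evidence is narrow. Verify your choice using paired aliquots from several donors in both diluents, at your chosen interval and at 30 minutes, and estimate each mean difference with a confidence interval.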